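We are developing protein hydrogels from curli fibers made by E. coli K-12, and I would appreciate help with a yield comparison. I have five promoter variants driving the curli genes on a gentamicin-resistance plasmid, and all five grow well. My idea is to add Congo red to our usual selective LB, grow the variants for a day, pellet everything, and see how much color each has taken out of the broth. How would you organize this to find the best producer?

Make one change first: use selective LB for your starter cultures alone. Gentamicin can bring Congo red out of solution, and your spectrophotometer cannot tell dye lost as precipitate from dye held by curli. Putting antibiotic in the reference tube will not dependably fix that, because cells may affect precipitation and there is less dissolved dye left to distinguish your variants.

Spin down the starters and resuspend them in antibiotic-free LB. Inoculate each variant and an empty-vector strain at OD600 0.05 with 40 µg/mL dye. Incubate dye-free cultures and sterile dye broth beside them, all without gentamicin. Disperse clumps, centrifuge for five minutes at 14,000 × g, and read at 490 nm against LB. Rank by 100 × [1 − (sample − dye-free culture)/sterile dye broth], allowing for differences in biomass.

Plate the final cultures with and without gentamicin, and shorten the incubation if many cells have lost the plasmid.

The size of the interference is not well established. To see it yourself, incubate and spin sterile dye broth with and without gentamicin, then compare pellets and absorbances.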